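An organism brought up in unnatural surroundings may never acquire its usual toughness. Heartworm larvae maintained in culture remain active for weeks, but drugs immobilize them at concentrations that larvae from animals shrug off, probably because cultured larvae are underdeveloped. Looking healthy is thus no proof of normal defences, and tests on such specimens can overstate susceptibility.

Exercise.

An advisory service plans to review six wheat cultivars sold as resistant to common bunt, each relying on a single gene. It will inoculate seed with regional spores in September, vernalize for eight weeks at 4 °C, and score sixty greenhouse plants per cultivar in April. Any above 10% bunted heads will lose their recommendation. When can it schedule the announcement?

Solution. The greenhouse wheat is the counterpart of the cultured larvae, with bunt in place of the drug. However vigorous it looks, some of its resistance can give way, probably as a result of the long cold start. An April announcement could therefore condemn cultivars that remain effective on farms. Unlike a drug test, this one cannot simply be extended along a dose scale, since the verdict needed is performance under field conditions.

Schedule withdrawals for after the second field harvest, because the 10% criterion does not hold under glass. Sow all six outdoors that same autumn and again the next, in soil at 5–10 °C, with checks and at least two randomized blocks of about 140 plants per plot. Treat April's failures as unconfirmed, and withdraw a recommendation only for repeated field incidence above 10%.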